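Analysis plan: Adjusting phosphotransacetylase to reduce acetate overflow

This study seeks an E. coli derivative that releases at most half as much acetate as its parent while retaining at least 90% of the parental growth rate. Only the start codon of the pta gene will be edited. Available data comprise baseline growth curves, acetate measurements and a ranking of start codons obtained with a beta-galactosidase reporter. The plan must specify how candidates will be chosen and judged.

Candidates will come from randomizing all three bases of the pta start. The reporter ranking will neither select nor exclude variants, because codon strengths can differ severalfold and reverse order between genes, even among canonical starts.

After confirming even base representation, we will assay 190 edited clones, giving about a 95% chance of sampling any particular codon. Clones will be judged solely on measured acetate per biomass and growth relative to the parent. Those meeting both thresholds will be sequenced, reconstructed and assayed again. Any claim of reduced expression will require measurement of Pta protein.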